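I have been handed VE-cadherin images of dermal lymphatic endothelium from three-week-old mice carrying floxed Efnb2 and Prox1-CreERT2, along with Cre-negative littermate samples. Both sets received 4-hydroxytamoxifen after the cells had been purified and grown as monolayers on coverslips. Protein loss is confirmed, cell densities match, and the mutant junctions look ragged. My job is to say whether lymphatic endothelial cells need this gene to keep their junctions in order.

In an intact ear, I would hesitate, because damaged collectors can disturb buttons in the capillaries feeding them, even without recombination there. But this deletion happened on coverslips, so these cells never drained into a mutant collector. I can make the ordinary comparison.

I will classify junctions blind as linear, thick or reticular, jagged, or discontinuous, then compare fractions with the treated Cre-negative cultures, using independent isolations as replicates. A consistent shift will support a requirement within lymphatic endothelium under these culture conditions.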